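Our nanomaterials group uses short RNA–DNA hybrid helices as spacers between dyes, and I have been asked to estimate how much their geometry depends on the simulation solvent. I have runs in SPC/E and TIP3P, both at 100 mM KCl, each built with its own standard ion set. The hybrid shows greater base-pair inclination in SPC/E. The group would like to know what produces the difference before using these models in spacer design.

What actually changed between these builds? The water did, but so did potassium's radius and well depth. In RNA duplexes, the K⁺ commonly paired with SPC/E binds more at the phosphates and major groove, and seems to account for most of the extra inclination. The same 100 mM can thus put different amounts of charge against the helix. That evidence is limited and may not carry over to a hybrid, so I have to test it.

Adding salt wouldn't settle this, because inclination can plateau with concentration while remaining sensitive to ion parameters. Hydration maps wouldn't separate the causes either.

First, and most important, I'll cross the two waters with the two ion sets. The two mismatched systems are diagnostics and won't supply design geometries.

Second, I'll give all four the same nucleic acid force field, box size and ion numbers, since box size and excess salt can themselves alter binding.

Third, I'll start with replicates of about a microsecond and average inclination after dropping two pairs from each end. End-to-end distance is tempting for a spacer, but fraying distorts it. The replicate spread will set my noise level.

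Fourth, I'll compute two differences, one in each water, always taking inclination with SPC/E ions minus inclination with TIP3P ions. Their average is the ion contribution. Subtracting it from the gap between the two standard setups gives the water contribution. If the two differences disagree beyond noise, I'll report that water and ions interact.

Fifth, I'll histogram each cation's distance to the nearest nucleic acid atom and count ions inside the first two minima, expected near 3.5 and 6.3 Å. If contacts and inclination both rise with the SPC/E ion set in either water, binding is a credible explanation.

This will tell the group where the sensitivity comes from. Deciding which setup is more realistic needs experimental data.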